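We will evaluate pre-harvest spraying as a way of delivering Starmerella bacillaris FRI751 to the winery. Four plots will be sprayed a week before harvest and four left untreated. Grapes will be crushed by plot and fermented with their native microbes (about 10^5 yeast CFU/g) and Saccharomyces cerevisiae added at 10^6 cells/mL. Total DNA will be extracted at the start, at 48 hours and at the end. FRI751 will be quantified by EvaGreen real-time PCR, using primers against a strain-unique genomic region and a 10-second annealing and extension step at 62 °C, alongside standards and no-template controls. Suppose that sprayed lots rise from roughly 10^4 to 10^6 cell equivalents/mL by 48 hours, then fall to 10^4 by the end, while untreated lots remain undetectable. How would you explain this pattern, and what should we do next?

If this curve were misleading despite clean controls, one candidate would be primers amplifying native Starmerella or the abundant Saccharomyces. No-template controls cannot detect that, but your untreated lots can. They contain comparable native microbes and the same inoculum, and remain undetectable throughout. A cross-reacting organism would have to occur only in the sprayed plots, and Saccharomyces would give a signal that stayed high at the end. With a strain-unique target and a short, stringent annealing step, this is very unlikely.

The step your controls cannot see is recovery from finished wine, because a negative sample stays negative when extraction or amplification is poor. However, a false hundredfold fall requires losing 99% of the signal, or nearly seven cycles, relative to the 48-hour sample, which is already rich in yeast and grape phenolics. A few-fold bias is conceivable, but one that large is unlikely with properly purified DNA from mixed samples. DNA from dead cells could also inflate the first and last readings, but it cannot produce a hundredfold rise, and at the end it would only understate the decline.

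I would conclude that spraying delivered viable FRI751 to the must, where it grew through roughly six or seven net doublings before declining as Saccharomyces took over, ethanol rose, and oxygen and nutrients ran short. That is the expected behaviour of this species. The final 10^4 cell equivalents/mL does not establish how many cells remain alive.

Next, test whether that early population changes the wine by comparing glycerol, ethanol yield, glucose and fructose use, volatile acidity and sensory character between sprayed and untreated lots. Add samples around days one to five to locate the peak, with plating on lysine agar and colony PCR for viability, and one spike-recovery check in finished wine. If the effect on the wine is small, try delaying Saccharomyces inoculation by about 48 hours, and compare spraying with direct inoculation of the must.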